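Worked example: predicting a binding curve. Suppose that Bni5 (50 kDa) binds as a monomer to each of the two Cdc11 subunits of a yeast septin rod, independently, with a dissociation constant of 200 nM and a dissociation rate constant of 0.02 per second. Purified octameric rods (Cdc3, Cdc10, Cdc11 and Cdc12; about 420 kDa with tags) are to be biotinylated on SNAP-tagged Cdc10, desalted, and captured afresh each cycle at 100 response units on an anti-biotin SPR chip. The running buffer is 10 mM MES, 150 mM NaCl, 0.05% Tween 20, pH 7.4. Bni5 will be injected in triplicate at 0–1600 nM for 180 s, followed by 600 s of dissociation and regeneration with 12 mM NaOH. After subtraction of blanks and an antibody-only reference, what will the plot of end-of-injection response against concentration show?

The mass ratio sets the scale. Two 50 kDa molecules per 420 kDa rod, with 100 response units (RU) captured, give a maximum of about 24 RU. The association rate constant is 0.02 per second divided by 200 nM, or 100,000 per molar per second. Binding therefore approaches equilibrium at 0.02 per second or faster, and is at least 97% complete by 180 s at every concentration.

The salt deserves a thought, because septin rods polymerize through their terminal Cdc11 subunits as ionic strength falls, which could alter access for Bni5. However, extensive assembly is favoured well below 150 mM NaCl, and dilute rods tethered sparsely through their central Cdc10 have little opportunity to join. A large fraction of the ends would have to be hidden to change the curve much, which seems unlikely.

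MES buffers weakly at pH 7.4, more than a unit above its pKa, so residual NaOH could conceivably damage the rods. Continuous flow clears that pulse before fresh rods arrive, though, and the rods being measured never see the regeneration solution. Gradual loss of antibody activity would show up in the capture level, which you are resetting to 100 RU.

Finally, antibody capture is reversible, so escaping rods could pull down a small signal. A 5% loss would be 5 RU, which would matter if uncorrected, but two biotins per rod favour retention, and buffer blanks over captured rods subtract that drift.

You should see a simple saturating hyperbola, with response approximately equal to 24 × C/(C + 200), where C is in nM. That gives about 5, 8, 12, 16, 19 and 21 RU at 50, 100, 200, 400, 800 and 1600 nM. The top concentration reaches 89% of saturation, and any inactive rods would lower the amplitude without moving the 200 nM midpoint.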